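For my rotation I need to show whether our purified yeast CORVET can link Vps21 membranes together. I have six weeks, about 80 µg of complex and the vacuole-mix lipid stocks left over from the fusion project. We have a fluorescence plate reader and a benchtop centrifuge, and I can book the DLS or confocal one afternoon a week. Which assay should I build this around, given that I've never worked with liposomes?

I'd build it around low-speed pelleting of fluorescent liposomes. Tethered clusters sediment while single liposomes stay up, so it is forgiving and uses equipment you have daily. Your 80 µg gives roughly 60 reactions of 20 µl at 100 nM.

Check your lipid stocks and order long-chain PI3P now. CORVET needs about 10 mol%, and the usual 1 to 2% in vacuole mixes can make active complex look dead. Keep the full mix with dilinoleoyl (18:2) PC, PE, PS and PA, since palmitoyl-oleoyl or plain PC/PE versions can fail even with high PI3P.

1. Spend two weeks practising without CORVET. Bring your mix to 10% PI3P at the expense of PC, include 0.5% rhodamine-PE and extrude to 100 nm. Biotinylated liposomes with streptavidin make a cheap positive control.
2. Load prenylated Vps21 with GTP and confirm attachment by flotation if you can borrow an ultracentrifuge. Otherwise, C-terminally His-tagged Vps21 on 3% nickel lipid is easier.
3. In weeks three and four, incubate 0.2 mM lipid with 0, 25, 50, 100 and 200 nM CORVET for 15 minutes in 150 mM salt and 1 mM magnesium. Spin at 1,000 g for five minutes, and compare supernatant fluorescence with an unspun sample, both in detergent.
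4. Use the last fortnight for three repeats, including GDP and no-Rab controls.

Freeze CORVET in single-use aliquots and pre-spin it, since aggregates mimic tethering.

Use the confocal to confirm that red and green liposomes cluster together, with Vps21 omitted from one colour as a control. DLS is better if clusters prove too small to pellet, while turbidity gives kinetics but usually consumes more protein.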